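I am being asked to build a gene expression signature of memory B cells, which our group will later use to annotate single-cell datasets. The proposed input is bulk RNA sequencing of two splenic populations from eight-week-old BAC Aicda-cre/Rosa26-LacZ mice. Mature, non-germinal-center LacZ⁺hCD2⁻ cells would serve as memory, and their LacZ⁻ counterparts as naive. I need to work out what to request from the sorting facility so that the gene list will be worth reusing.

Before ordering any libraries, I need the labeled fraction of splenic CD93⁺ T2 cells. In young unimmunized mice of this cross, it roughly equals the mature B cell fraction, at a little under a tenth. Other labs' results are mixed, so I'll measure both fractions, plus germinal center labeling, in three of our unimmunized eight-week-olds against a Cre-negative littermate.

Some labeled mature cells are probably naive descendants of cells marked during development, though that origin is unproven. Such cells would dilute the memory signal, and every later annotation would inherit the error.

If T2 labeling is close to zero and germinal centers label well, the proposed sort can stand. If it is substantial, LacZ⁺hCD2⁻ becomes only a parent gate. My first try within it will be IgG⁺ or IgA⁺ cells, plus IgM⁺ cells outside the marginal zone gate that express CD73, CD80 or PD-L2. I can't call that population pure, and genes for the sorting markers won't count as discoveries. I'll accept losing some true memory cells and build the signature from that narrower sort.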